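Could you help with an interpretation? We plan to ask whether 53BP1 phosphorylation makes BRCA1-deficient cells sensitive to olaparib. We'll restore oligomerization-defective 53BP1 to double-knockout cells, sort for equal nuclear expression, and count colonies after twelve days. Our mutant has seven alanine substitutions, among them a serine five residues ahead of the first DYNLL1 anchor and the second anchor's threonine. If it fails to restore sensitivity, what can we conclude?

Most people would ask whether the mutant is simply underexpressed, but your sorting covers that. My concern is that you are changing side chains to learn about their modification. A side chain can make contacts of its own, and when both roles vanish, the modification gets credit for everything. In one bacterial kinase, swapping tyrosines for phenylalanines to prevent phosphorylation can actually imitate it, probably by breaking a contact between subunits.

Your vulnerable contact is with DYNLL1, which supports recruitment when oligomerization fails. Expect very few damage foci. That would show that these residues matter for recruitment, but not that their phosphates do; colony counts would tell you little, since oligomerization-defective 53BP1 barely supports end joining even when recruited and probably won't restore sensitivity anyway.

Although that serine is outside the anchor, replacing it weakens DYNLL1 binding, most likely because the bound strand extends upstream. The effect accumulates with that of the threonine change.

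Redesign the main mutant to leave both footprints whole, meaning the anchor, five or more preceding residues and a small margin beyond. Make serine-only, threonine-only and double mutants separately. Compare binding and foci with the parent and an anchor-disabled control, and test survival using the same panel with the oligomerization domain intact. If binding and sensitivity drop together, compare unphosphorylated wild-type and mutant fragments in vitro, where weaker binding cannot reflect missing phosphate.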